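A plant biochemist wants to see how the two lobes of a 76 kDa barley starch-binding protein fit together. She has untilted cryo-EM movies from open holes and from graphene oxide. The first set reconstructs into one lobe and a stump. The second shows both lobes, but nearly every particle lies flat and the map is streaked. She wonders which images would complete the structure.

Remove the dominant one-lobed classes from the full open-hole stack, earlier rejects included, and repeat 2D classification with more classes until no new complete views emerge. The reason follows from counting.

Suppose a fraction f of N particles escapes damage, which probably occurs at the air–water interface. If a share p of those survivors adopts a given view, that view has Nfp images. With K classes, an average class holds N/K images. When fp is far below 1/K, the view is easily absorbed or discarded, and refinement reports the damaged majority. Removing that majority raises f, while adding classes lowers 1/K. Both help the view separate. Sorting in 3D can be less accurate, so keep 2D classes showing both lobes and secondary structure.

These survivors never lay on graphene oxide, so their orientations may differ. If they fill its gaps, merge the intact sets, remove duplicates and refine.

Support comes from a single protein, so measure f yourself. If the gaps persist, try 30–35° tilts, which sacrifice signal but sometimes improve even small-protein maps.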